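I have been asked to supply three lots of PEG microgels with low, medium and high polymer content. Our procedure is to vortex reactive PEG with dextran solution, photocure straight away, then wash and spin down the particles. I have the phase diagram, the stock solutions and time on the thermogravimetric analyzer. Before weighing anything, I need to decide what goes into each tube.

Pellets from freshly vortexed mixtures have a polymer content that rises roughly linearly with overall PEG concentration. Mixing apparently blends the phases in part, so if I picked three PEG-rich tie-line endpoints, I could make nearly the same material three times.

My main choice is therefore overall PEG. Because the response is less than proportional, I need at least a twofold span, and I will use 2.2, 3.6 and 5.2 wt%. Each tube needs enough dextran to sit well inside the two-phase region, with the dextran-rich phase in excess. I must cure each equally promptly, since a long wait raises polymer content.

After washing, swelling and packing the pellets identically, I will divide the mass lost at 350–425 °C by wet mass. Then I can fit content = a + b × overall PEG and interpolate my recipes. If anyone asks about stiffness, I will also need the phase volume ratio.

The evidence for this rule is thin, so I will repeat the middle concentration on another tie-line. Its pellet should match. If it follows the endpoint, my process may be nearer equilibrium.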